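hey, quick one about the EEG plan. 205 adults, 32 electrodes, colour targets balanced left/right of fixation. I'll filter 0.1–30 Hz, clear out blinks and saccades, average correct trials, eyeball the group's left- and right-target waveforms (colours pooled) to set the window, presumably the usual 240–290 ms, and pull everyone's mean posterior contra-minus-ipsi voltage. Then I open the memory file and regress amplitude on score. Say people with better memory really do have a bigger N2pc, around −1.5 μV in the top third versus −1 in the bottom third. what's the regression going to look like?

The expected slope follows from the gap between the thirds. For roughly normal memory scores, the top and bottom thirds average about 1.1 standard deviations either side of the mean. A difference of −0.5 μV across 2.2 standard deviations gives about −0.23 μV per standard deviation. The sign is negative because a larger N2pc is a more negative voltage.

Choosing the window by eye could look circular. However, it is chosen from the whole group's waveforms before the memory scores are opened. That may slightly flatter the overall N2pc, but it does not select for a relationship with memory. Latency differences could also move some of the component outside a fixed 50 ms window, but erasing an amplitude difference this large would take systematic shifts of tens of milliseconds, and nothing here suggests them.

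Noise matters more to the plot's appearance. As a rough estimate, measured amplitudes might have a between-person standard deviation of 0.8–1 μV, including trial noise. Poorer performers may contribute fewer correct trials, but mean amplitude, unlike peak amplitude, is not biased by having fewer trials. Their points would be somewhat more scattered without tilting the line. The overall spread would need to approach 1.7 μV before the expected result became borderline with 205 people.

The regression should therefore show a broad cloud with a modest downward slope, around −0.23 μV per standard deviation of memory, passing through about −1.25 μV at the average score. On the assumed spread, the correlation would be roughly −0.23 to −0.29, explaining 5–8% of the variance, with t around −3.4 to −4.3 and p near 0.001 or below. Individuals in the top and bottom thirds will overlap heavily, and some will have positive values, but the association should very probably be detected.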